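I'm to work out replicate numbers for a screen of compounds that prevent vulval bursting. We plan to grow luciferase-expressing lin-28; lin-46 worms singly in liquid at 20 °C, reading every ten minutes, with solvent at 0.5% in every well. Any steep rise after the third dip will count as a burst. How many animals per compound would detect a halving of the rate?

Solvent toxicity is the obvious worry, but the controls get the same dose, so it can't pass for a compound's effect.

What bothers me more is that my baseline rate comes from a signal that nobody will match to an injury. When two different events produce similar signals, the count pools them, and replication only makes the pooled figure more precise. Bursting does raise the light. But my scoring window also includes the time when a fourth dip is due, and in this genotype up to about half the animals may rise there instead. I could end up sizing a vulval screen around a defect at the other end of the worm.

A rise that replaces a dip can mark failure to shed the pharyngeal cuticle, so I can't assume bursting or immediate death. Nobody knows why the light goes up. Before calculating anything, I'll run a solvent-only pilot and separate rises that replace a dip from those that follow a completed one. I'll stop after the event and recover animals from their wells, each matched to its trace, including some with normal traces. Plate stocks won't do, since these mutants look normal on agar. The sample size will rest on confirmed bursts, once I've used differential interference contrast (DIC) microscopy to check each vulva for extruded tissue and each head for old cuticle attached through the mouth plug.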